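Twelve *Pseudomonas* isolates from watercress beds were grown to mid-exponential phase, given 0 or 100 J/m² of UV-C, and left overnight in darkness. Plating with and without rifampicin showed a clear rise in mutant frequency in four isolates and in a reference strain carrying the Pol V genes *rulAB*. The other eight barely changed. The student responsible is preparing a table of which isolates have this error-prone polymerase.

**1. Most people would first repeat the eight negatives with more replicates. Would that settle the table?**

No. A dose of 100 J/m² can mask even a response of tens of times background, probably because too few mutants survive. Overnight growth conceals the killing, and replication repeats the bias. The reference may simply be more tolerant, since even strains with several Pol V operons can be UV-sensitive.

**2. Which experiment would help?**

Lowering the dose matters most. Divide independent cultures among 0, 2, 5, 10, 20 and 100 J/m², matching medium, density and depth, and include controls with and without Pol V. Plate immediately for survival. After dark regrowth, determine resistant cells per viable cell. Induction is the irradiated median divided by the unirradiated median. These doses rest on limited evidence, so go lower if 2 J/m² responds best or kills heavily.

**3. What belongs in the table now?**

The eight entries should read "inconclusive; lower doses not tested". The four positives stand, but crediting Pol V requires genetic evidence, ideally deletion and complementation.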